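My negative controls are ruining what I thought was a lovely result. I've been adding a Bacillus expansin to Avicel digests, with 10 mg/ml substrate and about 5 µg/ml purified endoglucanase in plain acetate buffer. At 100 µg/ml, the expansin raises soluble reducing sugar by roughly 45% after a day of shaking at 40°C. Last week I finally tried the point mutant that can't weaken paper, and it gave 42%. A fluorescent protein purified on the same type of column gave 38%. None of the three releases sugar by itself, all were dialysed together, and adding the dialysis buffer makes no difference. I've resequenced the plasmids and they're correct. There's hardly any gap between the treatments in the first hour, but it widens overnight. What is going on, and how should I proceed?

Most likely, all three proteins are protecting your endoglucanase. At 5 µg/ml in plain buffer, an enzyme can lose much of its activity overnight by sticking to the tube or unfolding at the shaken air surface, and a twentyfold excess of almost any protein reduces that loss. This fits the late gap, and 45% versus 42% gives no evidence of an expansin-specific effect. Added protein might also reduce unproductive binding to Avicel. Less likely, all three preparations carry a host enzyme that converts your products into more reducing ends.

First, repeat the digest with BSA at 0, 0.1, 0.5 and 1 mg/ml, sampling at 1, 6 and 24 hours. If BSA reproduces the boost, you have a general protein effect. Alongside, incubate the enzyme without Avicel, shaken and still, with and without BSA, then measure the remaining activity on carboxymethylcellulose. Loss only with shaking implicates the air surface, while loss in both suggests the tube walls or heat. If the enzyme survives alone but BSA still helps the digest, unproductive binding becomes the better explanation. If BSA does nothing, test a mock purification from empty-vector cells, and add a size-exclusion step if that stimulates.

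Then put a saturating amount of BSA, probably 0.5 to 1 mg/ml, in every reaction and in the enzyme diluent. Use low-binding tubes, little headspace and just enough mixing to suspend the Avicel. About 0.02% Tween 20 is an alternative if BSA raises your sugar blanks. Compare wild type, mutant and fluorescent protein at 10, 30 and 100 µg/ml in triplicate, ideally with two preparations. The result that counts is wild type beating the mutant in this protected background.

That difference may be small or absent, as bacterial expansins often show little true synergy with cellulases. If so, try filter paper, which has a fibre network to loosen, and use paper weakening to confirm that your wild-type batch is active.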